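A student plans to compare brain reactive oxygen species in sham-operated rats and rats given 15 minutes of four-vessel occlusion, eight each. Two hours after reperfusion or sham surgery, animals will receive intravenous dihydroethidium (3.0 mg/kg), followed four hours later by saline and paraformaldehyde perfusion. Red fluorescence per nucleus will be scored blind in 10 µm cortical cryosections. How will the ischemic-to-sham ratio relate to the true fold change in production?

The ratio should follow the direction of the true change and give a rough index of its size, probably on the low side. A twofold rise in fluorescence would support increased oxidant production, but would not mean that production had exactly doubled.

Dihydroethidium is oxidized to charged red products that remain in cells and bind nucleic acids, so the nuclear signal accumulates while probe is available. The probe captures only a share of the oxidants, competing with superoxide dismutase and other defenses. Both groups also carry some signal from autofluorescence and unrelated probe oxidation, which pulls the ratio toward one. For example, a true rise from 1 to 3 units on a shared background of 1 reads as 4 over 2, or twofold.

Could a leaky blood-brain barrier instead inflate the ratio by admitting more probe after ischemia? That would require the intact barrier to be a major limit on entry. Dihydroethidium is small, uncharged and lipophilic, and readily enters normal brain by crossing cell membranes. Opening gaps between endothelial cells adds little to that route, and cortical leakage in the first hours after 15 minutes of global ischemia should be modest. Barrier damage is therefore unlikely to explain a clear difference.

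The student can proceed as planned, using identical imaging settings and one mean per rat, and report the result as relative dihydroethidium oxidation with eight animals per group.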